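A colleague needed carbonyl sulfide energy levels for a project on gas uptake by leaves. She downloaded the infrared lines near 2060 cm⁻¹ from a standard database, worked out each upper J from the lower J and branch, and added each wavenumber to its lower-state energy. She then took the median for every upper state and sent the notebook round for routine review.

Database records are usually converted from a parent list, and their numbers can arrive intact alongside incorrect branch letters. Medians offer no protection when misfiled lines dominate a group. Whether carbonyl sulfide is affected is an open question, which the notebook should answer first. Locate each record in the parent list by lower-state assignment, wavenumber and intensity, disregarding its upper rotational labels. Tally the differing assignments. For each, adopt the allowed upper J whose trusted energy equals E″ + ν, update branch and parity, and regroup. If hardly any differ, her grouping can stand.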